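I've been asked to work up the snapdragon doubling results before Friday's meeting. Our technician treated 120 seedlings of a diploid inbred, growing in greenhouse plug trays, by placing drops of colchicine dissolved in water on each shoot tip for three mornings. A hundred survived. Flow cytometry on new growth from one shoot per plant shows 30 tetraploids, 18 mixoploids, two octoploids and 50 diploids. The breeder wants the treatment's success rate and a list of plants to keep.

These seedlings received drops of a water solution while rooted in their trays. That matters because cultured explants shaken for days in liquid medium with solvent can yield some polyploids without any antimitotic. With that handling and a yield of a few percent, I'd need a matched solvent-only group, screened for ploidy, before crediting the drug.

Here there was no shaken culture and no organic solvent, so that source of doubling is absent. Rare spontaneous tetraploids in a diploid seed lot wouldn't plausibly account for a quarter of the plants, either. I can read this as ordinary colchicine doubling and do the usual calculation.

First I'll check the histograms against the diploid reference and confirm that each plant appears only once. Diploid tissue has some nuclei with doubled DNA content as cells prepare to divide, so a small second peak alone won't count as mixoploidy.

Next come the yields. If the calls hold, tetraploids per treated seedling are 30/120, or 25%, with a 95% Wilson interval of about 18% to 33%. Tetraploids per survivor are 30/100, or 30%. I'll lead with the first figure, because it tells the breeder how many seedlings to treat next time. Mortality is 20/120, or about 17%, which I'll describe as total losses during the procedure.

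I'll list the mixoploids and octoploids separately. Adding them to the successes would overstate the number of useful parents.

Finally, the 30 tetraploids go on the list to keep. I'll ask for their flowering shoots to be retested before crossing, since an early leaf sample can miss diploid sectors.

On Friday I'll report that the treatment converted about one seedling in four, and that the breeder can go ahead with those that remain tetraploid.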